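When an inhibitor abolishes something, what have I learned about its target? Today's reading concerned C16, which inhibits the kinase PKR. It largely stops stressed cells from gathering RNA into granules, yet the stress signal that PKR feeds can be undiminished. The drug also shifts RNA-binding proteins out of the nucleus, and these possibly keep the RNA dissolved.

What I take from this is that treated minus untreated measures everything a compound does, whatever its label says.

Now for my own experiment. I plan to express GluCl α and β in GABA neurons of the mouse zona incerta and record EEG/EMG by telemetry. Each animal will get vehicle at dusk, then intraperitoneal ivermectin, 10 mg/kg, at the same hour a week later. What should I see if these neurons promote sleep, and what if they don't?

I too have only treated minus untreated, with a drug that could act elsewhere. GluCl is my PKR, and lost sleep is my lost granules. C16 can't tell me the direction of any error, but that is known for ivermectin: 10 mg/kg raises wakefulness and lowers NREM and REM sleep in mice with no functional channel. So I should expect less sleep under either hypothesis, and couldn't call the neurons sleep-promoting even tentatively.

I'll begin at 5 mg/kg instead, which can silence neurons without measurably upsetting control sleep. There seems little room below, as 2.5 doesn't change sleep even with both subunits. Those figures come from dopamine cells, so I must verify silencing in mine. I'll also test β-only mice, with 24 hours of baseline and at least 48 after dosing, and reject the dose if any state shifts. Then both groups will get vehicle and ivermectin, with four-day recordings, and I'll test whether their responses differ.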